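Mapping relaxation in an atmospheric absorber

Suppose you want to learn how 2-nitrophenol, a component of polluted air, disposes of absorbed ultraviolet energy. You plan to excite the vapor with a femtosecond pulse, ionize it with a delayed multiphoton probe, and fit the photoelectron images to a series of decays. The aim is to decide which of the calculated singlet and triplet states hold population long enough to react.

Pair the imaging with broadband transient absorption at the same pump wavelength. It is tempting to assume that a predicted state without a signal empties faster than it fills, but multiphoton probes miss a picosecond step in both 2-nitrophenol and nitrobenzene.

The explanation is unsettled. Ionization favors removing one electron while leaving the others in place, so a triplet with no low-lying singlet counterpart could require more energy than the probe supplies. Alternatively, nitrobenzene's step could be cooling or structural relaxation within the lowest triplet.

First, prepare solutions in an alkane and an alcohol, such as hexane and isopropanol. About 10 mM works for nitrobenzene. Adjust this for your compound's absorbance and your cell.

Second, excite at the imaging pump wavelength and record spectra across 340–750 nm, sampling the first tens of picoseconds closely. Nitrobenzene pumped at 267 nm makes a useful check, because its absorption at 340–475 nm decays in a few picoseconds while that at 575–750 nm grows.

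Third, look for a component absent from the images. Do not transfer solution lifetimes to the vapor, since a slow decay can differ about tenfold between phases.

Fourth, inspect the bands. With no extra component, fast decay remains plausible. If bands shift or narrow, fit a cooling model first. If an extra decay matches a rise and the shapes stay fixed, favor a missed intermediate.

Fifth, calculate which cation states that intermediate preferentially forms and whether your probe reaches them. If it cannot, the first thing to try is a higher-energy probe, looking at high binding energies. Extreme ultraviolet does reveal picosecond dynamics in 2-nitrophenol, although at a different pump wavelength from the one where the step is missed, so recovery of the same step cannot be assumed. Seek that probe only when the spectra and the calculation both support a hidden state.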